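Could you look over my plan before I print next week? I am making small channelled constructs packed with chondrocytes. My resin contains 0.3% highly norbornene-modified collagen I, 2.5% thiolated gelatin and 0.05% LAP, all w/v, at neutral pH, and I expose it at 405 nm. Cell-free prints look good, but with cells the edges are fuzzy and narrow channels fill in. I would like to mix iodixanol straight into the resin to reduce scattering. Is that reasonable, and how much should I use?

Go ahead and mix it in, starting at 22% w/v. The time to worry about premixing is when unmodified collagen has to set by forming fibrils at 37°C, because a few percent iodixanol can keep it liquid. Your resin solidifies when light joins norbornene groups to thiols. It does not depend on fibril assembly, so you have no reason to delay the addition. You also need the optical benefit during exposure, when scattered light is curing your channels shut.

1. For each millilitre of finished resin, use 3 mg of modified collagen, 25 mg of thiolated gelatin, 0.5 mg of LAP and 220 mg of iodixanol. That is about 367 µL of a 60% stock. Count the cell suspension in the total volume, and keep the mixture neutral and isotonic.
2. Measure the refractive index of a cell-free portion, aiming for 1.37–1.375. Each additional percent of iodixanol raises it by about 0.0016.
3. Add the chondrocytes gently, with the resin shielded from blue light. Keep it warm enough to pipette, since the gelatin can still set on cooling.
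4. Print a short dose series around 500 mJ/cm². Choose the exposure that gives solid walls and open channels. Incubation will not rescue an underexposed print, because highly modified collagen does not heat-set.
5. If the edges remain fuzzy, adjust the iodixanol in small increments at your working cell density.
6. Flush out uncured resin with warm medium, return the constructs to culture, and check viability.
7. Measure stiffness on this final formulation after it has equilibrated. Prints may lose about half their compressive modulus over a day in buffer, so fresh values can mislead.

When you write this up, describe the material as a covalently crosslinked collagen and gelatin hydrogel, and call it fibrillar only if you have checked that directly.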